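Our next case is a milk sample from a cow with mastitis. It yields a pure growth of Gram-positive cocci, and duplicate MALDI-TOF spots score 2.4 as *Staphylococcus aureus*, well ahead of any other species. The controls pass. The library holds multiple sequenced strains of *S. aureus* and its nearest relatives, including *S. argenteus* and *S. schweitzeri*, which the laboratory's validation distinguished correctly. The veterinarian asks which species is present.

Your first instinct is probably to read the top line, see a score above 2.0 and report *S. aureus*. Go ahead and do that.

When would I stop you? I would do so if the library held one familiar species and lacked its closest relatives, as can happen with *Streptobacillus*. An unlisted sister can share enough peaks to cross the threshold while more distant organisms fail convincingly. Even a positive PCR may leave you with only the genus, because primer sites are shared too.

But look at what this laboratory has. The nearest relatives are in the library, the instrument is known to tell them apart, and they lost the match. Sequencing would add cost and delay with little prospect of changing the answer.

Performance with close relatives is mixed across laboratories, so when you start work somewhere new, read its validation record. Here that work is done. Record the scores and library version, and send the veterinarian the species name.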